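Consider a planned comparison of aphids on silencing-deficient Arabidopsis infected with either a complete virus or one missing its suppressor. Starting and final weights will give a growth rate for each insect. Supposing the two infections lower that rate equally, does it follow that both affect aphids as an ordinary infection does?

Assume, as a simplification, that growth equals intake multiplied by conversion efficiency. Lowering either factor lowers growth, so weights cannot identify which changed. Indeed, for Myzus persicae US1L on dcl2/4, intact and suppressor-deleted cucumber mosaic virus Fny both lower growth, but only the deletion deters feeding.

Intake therefore needs feeding recordings, and lasting harm needs a recovery test on healthy plants. Because host, batch and virus level could each affect these, run mock and both viruses in both genotypes together, verifying titers. Infer ordinary deterrence only from agreement with intact virus in wild type.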